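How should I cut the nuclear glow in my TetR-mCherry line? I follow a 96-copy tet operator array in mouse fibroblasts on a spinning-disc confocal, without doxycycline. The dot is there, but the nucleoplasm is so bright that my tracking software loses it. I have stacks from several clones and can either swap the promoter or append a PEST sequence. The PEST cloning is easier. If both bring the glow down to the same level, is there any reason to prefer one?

Swap the promoter and keep the protein stable. The same glow means about the same free concentration, but it need not mean the same number of molecules on your array.

PEST is a degron, and destroying a bound repressor vacates its operator just as dissociation does. The apparent dissociation constant becomes (koff + kdeg)/kon, with degradation adding to the off-rate. The more slowly a protein lets go, the more it suffers. Exposure is a poor remedy, because a dot r times dimmer needs about r² times as long when background shot noise dominates.

For LacI in yeast, the dimming can exceed tenfold. That figure covers just one degron, which may also interfere directly, so do not assume it for TetR or calculate yours from half-life. You may see little difference if the array is saturated or TetR dissociates much faster than it is degraded.

Keep mCherry away from the DNA-binding domain, then test your clones this way.

1. Acquire dim through bright cells with the same laser power and exposure. Include unlabelled cells to correct for autofluorescence, and analyse any PEST version separately.
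2. Sum the dot's intensity above background, and sum the intensity in a nuclear ring around it.
3. Plot dot against ring and locate the plateau. Assume two molecules per operator there, so N = 192.
4. Convert each ring to free concentration with C = N × (ring/plateau)/(ring area × depth of field × Avogadro's number). Use your confocal's optical depth, and remember that 1 µm³ is 10⁻¹⁵ litres.
5. Fit dot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), allowing n to float. If all cells lie on the plateau, you only have an upper bound.
6. Keep the lowest-expressing clone that nearly saturates.

Verify the calibration with another array length, which should shift the plateau proportionally, and with a tagged protein of known abundance. If the plateau falls short of full occupancy, your Kd,app will be too high.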